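Why might day three reveal what day seven conceals?

In mixed human blood cultures, low oxygen initially reduces the interferon made by natural killer cells. After a week, those cells outproduce controls, probably because the controls have divided and lost output. The general point is that comparison groups keep developing, so an early gap can close or reverse.

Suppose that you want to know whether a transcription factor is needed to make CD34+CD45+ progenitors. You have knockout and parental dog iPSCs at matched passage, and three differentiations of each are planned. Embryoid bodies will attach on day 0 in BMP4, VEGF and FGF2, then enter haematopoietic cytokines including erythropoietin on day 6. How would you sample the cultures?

This comparison also relies on a control that will not stand still, and a falling control can conceal a real deficit.

| Killer cells | Dog cultures |
|---|---|
| Low oxygen | Knockout |
| Interferon output | Progenitor yield |
| Controls lose output | Parental cultures lose progenitors |
| Week-old sample | Harvest on day 9 or later |

Sampled late, both lines could lack progenitors, leaving you blind to a requirement for the gene. A merely delayed knockout might even look better. Unlike the killer cells, this loss has no suggested link to division, so tracking divisions is no substitute for sampling on time.

In this dog protocol, CD34+CD45+ cells appear on days 6–7, when round cells first emerge, and can disappear by day 9 despite growing numbers of floating cells. Make day 7 the main harvest, and stain both lines daily on days 5–9, because their timing may differ. Examine floating and adherent fractions, and report each line's live double-positive cells per well for every day.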